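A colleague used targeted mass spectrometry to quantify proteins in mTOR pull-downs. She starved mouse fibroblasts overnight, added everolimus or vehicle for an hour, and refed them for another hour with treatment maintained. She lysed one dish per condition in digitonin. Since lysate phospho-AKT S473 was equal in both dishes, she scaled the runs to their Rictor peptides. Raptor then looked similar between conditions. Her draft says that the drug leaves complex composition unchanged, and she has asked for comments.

The draft may be reporting no change where both partners have decreased. Scaling to Rictor forces it to look constant and cancels any proportional loss of Raptor. Two hours of everolimus can lower both in an mTOR pull-down without altering phospho-AKT. That phosphorylation reflects kinase activity, phosphatases and feedback, whereas the spectrometer sees only what stayed bound through lysis and washing.

The most important repair uses the existing data. She should return to the unscaled peak areas and divide each partner's abundance by mTOR abundance in the same run. Dividing the everolimus ratio by the vehicle ratio then gives relative recovery. Under her conditions, I would expect values below one for both proteins.

Next, she should repeat the experiment with at least four matched biological replicates, since one pair of dishes cannot establish a modest effect. Each replicate needs a starved dish that is never refed. Serum can lift Rictor recovery by around 30%, and that baseline helps show whether everolimus prevents the rise or reduces association already present.

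Her timing is suitable, though I would fix starvation at twelve hours, including the first hour of drug. She should keep the full hour of refeeding because complexes can respond much more slowly than AKT. Each lysate should be blotted for phospho-S6 as well as phospho-AKT to confirm that the drug acted.

For independent support, she should pull down Rictor and detect mTOR on a denaturing blot. She should also add sapanisertib at the lowest dose that suppresses substrate phosphorylation. This ATP-competitive drug can lower phospho-AKT while preserving recovery, so it tests whether inhibiting the kinase is enough to cause the loss.

Any confirmed decrease should be written up as reduced recoverable association. It would not prove lost mTORC2 signaling or separation before lysis. The mechanism is unknown and the supporting evidence is narrow, so another cell type or detergent would need its own test.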